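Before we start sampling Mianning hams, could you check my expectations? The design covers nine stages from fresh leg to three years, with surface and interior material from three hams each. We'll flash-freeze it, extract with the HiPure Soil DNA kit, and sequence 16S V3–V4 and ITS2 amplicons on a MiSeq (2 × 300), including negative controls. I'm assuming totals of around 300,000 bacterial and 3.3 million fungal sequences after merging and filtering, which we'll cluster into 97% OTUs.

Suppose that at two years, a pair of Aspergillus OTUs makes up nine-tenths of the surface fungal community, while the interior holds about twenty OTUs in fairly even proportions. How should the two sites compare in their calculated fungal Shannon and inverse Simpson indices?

Both indices depend on relative abundance. Shannon is H = −Σp ln p, and inverse Simpson is 1/Σp². If the two surface Aspergillus OTUs each account for 45%, their squared proportions sum to 0.405, and the remaining tenth adds very little, giving an inverse Simpson near 2.5. Spreading that tenth across ten to fifty minor OTUs gives a Shannon value of about 1.2 to 1.3. An unequal pair, such as 80% and 10%, lowers these to about 1.5 for inverse Simpson and 0.9 to 1.0 for Shannon. Twenty perfectly even interior OTUs give an inverse Simpson of 20 and a Shannon value of ln 20, or 3.0.

Sequencing depth could matter if interior taxa were missed. However, nine stages, two sites and three hams make 54 samples, averaging about 61,000 fungal reads each. An OTU at 5% would receive roughly 3,000 reads, so even a much shallower library would suffice. The smaller bacterial total does not enter this calculation.

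Low fungal biomass inside the ham makes surface carryover or reagent DNA another consideration, while uneven lysis and ITS copy number can distort proportions. Erasing the contrast would require a couple of OTUs to take around nine-tenths of the interior reads. Ordinary bias is unlikely to do that, and cleanly taken cores and the planned negative controls address contamination.

The interior should therefore be clearly higher on both indices. Rough expectations are a Shannon value of 2.7 to 3.0 inside against 0.9 to 1.3 at the surface, using natural logarithms, and an inverse Simpson of 14 to 20 against 1.5 to 2.5. This holds even if the surface yields more OTUs in total, because its rare members carry too little weight to offset the dominant pair.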